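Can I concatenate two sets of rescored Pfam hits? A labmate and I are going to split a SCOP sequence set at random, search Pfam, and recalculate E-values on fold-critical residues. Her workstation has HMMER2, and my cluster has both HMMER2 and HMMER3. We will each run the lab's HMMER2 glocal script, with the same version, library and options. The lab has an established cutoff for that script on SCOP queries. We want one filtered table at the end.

Most people would join the files and apply the lab's usual cutoff, and that is exactly right for your job.

Merging becomes a problem when some of the fold-critical hits come from HMMER2 glocal and others from HMMER3 local. For SCOP sequences against Pfam, HMMER3's incorrect matches receive more impressive E-values, and its cutoff has to be something like 100 to 1,000 times smaller to let the same fraction through. People mixing those outputs have to set a threshold for each program using queries whose superfamilies are known.

You two will be running the same program in the same mode against the same models. Having HMMER3 installed on the cluster changes nothing, since the script doesn't call it. Your files are just two halves of what a single run would produce, and the established cutoff applies to both for the same reasons it would apply to the whole.

Concatenate the files, remove the repeated header if there is one, and filter once at the lab's value.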